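When you image Ca²⁺ with RCaMP beside a CFP/YFP activity reporter, a drug can flatten the RCaMP trace while spikes continue. In KCl-pulsed MIN6 cells, 20 μM H89 abolishes the RCaMP response, yet the high-affinity indicator YC-Nano50 still shows spikes and an ER calcineurin reporter rises stepwise. Relying on RCaMP alone, you would wrongly conclude that the spikes had stopped, and might call the reporter's response Ca²⁺-independent.

The likely explanation is that the remaining spikes are too small for RCaMP's lower affinity, although H89 could instead impair RCaMP's signal. Whether H89 acts here through PKA is unknown. YC-Nano50 differs in both affinity and design, so it helps either way.

RCaMP alone is enough when it shows a spike at every pulse and you only need to know whether spikes occur. It detects KCl-evoked spikes in MIN6 cells without inhibitors and under 10 μM Gö6983.

With H89 in KCl-pulsed MIN6 cells, expect missed spikes and plan for both indicators. With other drugs, cell types or red indicators, compare identical pulses with and without the drug, and add YC-Nano50 if the trace goes flat. H89 also ends TEA-driven RCaMP oscillations in MIN6 cells. Whether hidden spikes remain there is not established, so check with YC-Nano50.

Co-express YC-Nano50 and RCaMP in parallel cells lacking the activity reporter, because YC-Nano50 also uses CFP and YFP. Stimulate these cells and your reporter cells identically. One way is to add and wash out 15 mM KCl repeatedly, giving the drug before the first pulse and restoring it after every washout. Confirm that both indicators follow the pulses without the drug.

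Count reversible, pulse-locked YC-Nano50 rises as spikes when they exceed those from buffer-only exchanges. If only YC-Nano50 responds under the drug, report that spikes persist in parallel cells, without inferring their size. If neither responds, make sure YC-Nano50 is not saturated at rest before reporting no detectable spikes.

Before you read a flat RCaMP trace as a loss of spikes, image YC-Nano50 alongside RCaMP, with and without the drug, and score the spikes from YC-Nano50.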